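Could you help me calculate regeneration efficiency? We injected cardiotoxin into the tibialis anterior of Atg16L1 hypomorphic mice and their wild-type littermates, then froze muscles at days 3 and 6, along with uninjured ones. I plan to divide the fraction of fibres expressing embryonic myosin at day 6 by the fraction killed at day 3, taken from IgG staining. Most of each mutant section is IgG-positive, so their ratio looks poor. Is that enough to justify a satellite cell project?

Check your denominator first. IgG enters any permeable fibre, and autophagy-attenuated muscle can become widely permeable yet apparently survive. Survivors need no replacement, so counting them as dead could manufacture a regeneration defect.

1. Image whole day 3 sections stained for IgG, laminin and nuclei, with adjacent H&E. Take the IgG threshold and normal size from each genotype's uninjured muscles.
2. Working blind, score positive fibres as leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Score infiltrated, typically small or irregular ones as necrotic. Keep ambiguous and regenerating fibres separate.
3. Examine the corresponding region at day 6. Full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin support survival. Small, centrally nucleated fibres expressing embryonic myosin indicate replacement.
4. If survival holds, recalculate your ratio using only the necrotic fraction.

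The ratio remains rough, because necrotic counts also reflect how quickly debris is cleared. Evidence for survival is limited and indirect, so let your own day 6 sections decide before you commit to satellite cells.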